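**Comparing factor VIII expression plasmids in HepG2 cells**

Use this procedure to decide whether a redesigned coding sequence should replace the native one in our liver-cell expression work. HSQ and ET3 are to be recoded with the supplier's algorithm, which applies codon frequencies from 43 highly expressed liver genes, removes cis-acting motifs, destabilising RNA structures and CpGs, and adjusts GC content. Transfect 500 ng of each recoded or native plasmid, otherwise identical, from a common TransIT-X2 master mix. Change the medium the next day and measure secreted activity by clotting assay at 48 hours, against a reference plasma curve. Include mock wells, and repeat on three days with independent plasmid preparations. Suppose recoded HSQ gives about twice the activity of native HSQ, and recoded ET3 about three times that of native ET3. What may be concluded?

**Interpretation.** The straightforward reading is that recoding increases the output of active factor VIII from HepG2 cells, about twofold for HSQ and threefold for ET3. Each pair encodes the same protein in the same backbone, so higher clotting activity should reflect more secreted protein. The common master mix and the repeats with independent plasmid preparations make a chance difference in delivery or DNA quality an unlikely explanation, and the mock wells establish the background.

The algorithm changes several things at once, however. Removing inhibitory motifs, unstable RNA structures and CpGs, or adjusting GC content, could raise expression without any help from liver-matched codons. These changes might account for some of the gain or even all of it, and this comparison cannot apportion the credit.

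That would undermine a claim that liver codon usage caused the improvement, or that the benefit is specific to liver cells. The decision here is only whether the redesigned sequence should replace the native one. The clean-up is part of that redesign and will be present in every plasmid made with it, so its contribution is a real benefit of the sequence being adopted. Whichever change is responsible, the same construct wins, and no additional control is needed to choose it.

**Conclusion.** The straightforward reading holds. Adopt the recoded HSQ and ET3 sequences for the liver-cell expression work. Record the result as approximately twofold and threefold increases, respectively, in secreted factor VIII activity at 48 hours in HepG2 cells, giving the ratio from each of the three days alongside the mean. Attribute the improvement to the recoding procedure as a whole.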